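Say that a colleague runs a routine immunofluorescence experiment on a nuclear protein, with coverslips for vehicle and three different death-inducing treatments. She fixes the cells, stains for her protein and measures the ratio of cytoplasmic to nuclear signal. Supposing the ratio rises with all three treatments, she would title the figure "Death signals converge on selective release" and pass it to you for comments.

The measurement supports relocation, but the title goes further. Dying cells can release one nuclear protein while keeping its relative, or release both, and a single stain cannot tell these outcomes apart. She should stain for a nuclear paralog in all four conditions, with identical cells, labeling method and fixation times. "Selective" belongs only to treatments that leave the paralog nuclear, and convergence needs its own pathway experiments. Until she has that comparison, she should title the figure "Cytoplasmic localization after death stimuli" and state that selectivity is untested.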